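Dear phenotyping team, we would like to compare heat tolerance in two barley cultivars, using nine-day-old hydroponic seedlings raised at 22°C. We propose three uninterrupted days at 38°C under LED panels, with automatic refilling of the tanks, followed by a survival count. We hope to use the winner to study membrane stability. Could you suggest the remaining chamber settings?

Radiant scorching would be a common worry, but LED panels give off little infrared.

We would pay more attention to the sustained rise in evaporative demand that comes with warming. Leaves can spend water faster than roots deliver it, even from a full tank. At 60% relative humidity, your temperature shift would more than double the air's vapor pressure deficit, so the winner might simply be the cultivar that dries more slowly, and a poor choice for membrane work.

Young hydroponic rice survives days near 42°C better in saturated air, despite reduced cooling, probably by avoiding shoot dehydration. For barley that is only a suspicion, and cooling could matter more. We suggest testing both cultivars at 60% and near saturation, after a pilot to find a partly lethal duration. We would log leaf temperature and follow relative water content for at least 36 hours. If plants in drier air are no hotter, yet lose more water and die more often, dehydration is the likely reason. A cultivar gap that persists near saturation would better justify your membrane study.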